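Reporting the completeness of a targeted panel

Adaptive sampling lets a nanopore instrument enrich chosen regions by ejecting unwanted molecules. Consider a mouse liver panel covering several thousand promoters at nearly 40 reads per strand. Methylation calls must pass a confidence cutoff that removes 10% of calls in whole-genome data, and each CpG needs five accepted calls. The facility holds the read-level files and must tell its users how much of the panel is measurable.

Completeness must be counted, because depth alone overstates it. Low-confidence calls recur at the same positions, so enrichment may supply more reads that also fail. Separately for islands, promoter classes and GC bins, find the fraction of all sites having at least five calls before filtering but fewer afterward. Report sites that started below five separately. Island losses may approach one in ten, although evidence is limited and each panel needs its own count. The missing sites appear to be mainly unmethylated, which can inflate promoter averages.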